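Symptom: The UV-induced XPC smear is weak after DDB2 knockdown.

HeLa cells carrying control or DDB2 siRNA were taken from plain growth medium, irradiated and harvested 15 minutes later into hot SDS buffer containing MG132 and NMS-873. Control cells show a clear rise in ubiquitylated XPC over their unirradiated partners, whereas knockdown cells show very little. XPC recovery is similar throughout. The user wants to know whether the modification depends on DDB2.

**Interpretation:** The result supports dependence on DDB2. Proteasome or p97 inhibitors can dampen induced ubiquitylation when living cells receive them before stimulation, probably by lowering free ubiquitin. That finding varies between labs and needs a vehicle comparison whenever you pretreat. Here the drugs were present only at lysis, so they could not have limited the response.

**Action:** Keep the protocol. Quantify ubiquitin per recovered XPC against the unirradiated control, verify the knockdown, and confirm specificity with a second siRNA or an siRNA-resistant rescue.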